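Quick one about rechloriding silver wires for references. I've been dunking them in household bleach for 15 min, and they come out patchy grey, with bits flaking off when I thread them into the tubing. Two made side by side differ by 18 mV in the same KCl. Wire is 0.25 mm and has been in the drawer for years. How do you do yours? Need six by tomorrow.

The likely culprit is tarnish and grease on that old wire, which make the chloride grow unevenly and stick badly. Polish with 1000 to 2000 grit paper until bright, wipe with ethanol, rinse in deionised water and keep your fingers off it. Thread the wire through the tubing before coating, then draw the tip back inside so you never scrape it.

I'd electroplate them. Make the silver the positive electrode in 0.1 M HCl or KCl, with platinum or spare silver as the negative. Use about 1 mA/cm² for 20 to 30 minutes, which is roughly 80 µA per immersed centimetre of your wire. A 9 V battery with a 100 kΩ resistor in series is about right for one centimetre. Aim for an even, matt, dark grey to plum coat, and avoid higher currents, which tend to give a looser layer.

If you can't rig that up, fresh, plain, unthickened bleach for 15 to 30 minutes usually works well on polished wire. Rinse thoroughly and keep it away from the acid.

Make eight, connect their bare ends together and leave the coated tips overnight in your filling KCl, in the dark. Tomorrow, disconnect them and measure each against one of the batch. Pick six that agree within 1 to 2 mV, and repolish and recoat any more than 5 mV out.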